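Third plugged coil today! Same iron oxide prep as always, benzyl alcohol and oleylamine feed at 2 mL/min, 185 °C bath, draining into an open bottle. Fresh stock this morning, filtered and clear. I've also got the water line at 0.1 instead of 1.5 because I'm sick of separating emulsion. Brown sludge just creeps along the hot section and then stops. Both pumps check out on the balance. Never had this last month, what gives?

It's almost certainly the water cut. At 1.5 mL/min, water was over 40% of the flow, breaking the feed into slugs and, at 185 °C with an open outlet, making steam that probably swept the droplets and their solids through. At 0.1 you've lost most of that, so the particles sit in the hot zone much longer, settle and pack. Less water may also change the hydrolysis.

1. Stop the pumps, cool the coil and release the pressure before opening anything, since a plug can trap superheated liquid. Flush it cold or replace it, because leftover sludge seeds the next plug.
2. Go back to 1.5 mL/min, establish steady flow with blank solvent and water, then switch to today's stock. Keep the outlet open and secured, since suppressing the boiling with back pressure may bring the plugs back. A clean run settles it.
3. If it still plugs, check water delivery with the line connected, since a leaky check valve can pass a balance test without back pressure. After that, try last month's reagent lots and verify the bath temperature.

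Deal with the emulsion after collection. Add ethanol or acetone until the liquids merge and the particles drop out, then centrifuge, or use a magnet if your oxide responds. Brine can help too, but benzyl alcohol is close to water in density, so the layers may swap.

If you still want less water, step down through 1.2 and 1.0, and go back up as soon as solids linger.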